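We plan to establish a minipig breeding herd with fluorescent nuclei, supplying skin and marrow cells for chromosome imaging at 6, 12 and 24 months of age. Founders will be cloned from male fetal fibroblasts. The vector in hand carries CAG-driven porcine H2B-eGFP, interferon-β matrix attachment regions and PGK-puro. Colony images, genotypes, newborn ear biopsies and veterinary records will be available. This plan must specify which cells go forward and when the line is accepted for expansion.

Uniform fluorescence and healthy births will not suffice for acceptance. Pigs carrying the available vector at random sites can meet both criteria, then develop lameness, tremor and ataxia requiring euthanasia at three to five months. The disease is inherited and comes from the construct. Excess fusion protein may be responsible, although the accessory elements have not been excluded.

1. We will replace the vector with IRES-H2B-eGFP targeted to the 3′ untranslated region of one ACTB allele, omitting CAG, the attachment regions and PGK-puro. This choice matters most, because it yields fertile pigs with labeled nuclei across tissues and no such disease through at least two years.

2. The donor will carry 1 kb homology arms, lack the guide target, and leave the stop codon and native polyadenylation signal intact.

3. We will nucleofect 5 × 10^5 fibroblasts with 500 ng of Cas9/guide plasmid and 500 ng of circular donor. Fluorescent cells will be sorted at 96 hours and seeded at 100 per 100 mm dish.

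4. Colonies will qualify for nuclear transfer only if PCR confirms both junctions and the remaining wild-type allele.

5. Signal will be judged by uniformity and by whether chromosomes can be followed in living cells. About half the brightness of CAG cultures is expected and acceptable. Ear biopsies will confirm labeling in piglets.

6. An observer blind to genotype will score gait and tremor in carriers and co-housed non-carriers until about 12 months. Signs confined to carriers will trigger a breeding pause, examination of brain, spinal cord and muscle, and redesign. Signs in both groups will trigger investigation of diet, infection and housing.

7. Carriers will be mated to wild-type pigs, because safety in homozygotes is not established. Any dose increase will require renewed monitoring.

We will approve expansion only when correctly targeted founders have usable signal and have reached adulthood in good health.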